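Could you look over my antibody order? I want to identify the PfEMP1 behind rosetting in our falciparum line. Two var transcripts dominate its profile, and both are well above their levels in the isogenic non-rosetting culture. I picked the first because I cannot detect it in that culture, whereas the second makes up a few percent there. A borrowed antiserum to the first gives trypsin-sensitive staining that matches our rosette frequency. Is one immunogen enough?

Please order both. A few percent in the control does not disqualify your second variant. If your cells carry both proteins, a passenger would give exactly the exclusivity and staining you describe, so neither observation chooses between them.

Express both NTS-DBLα regions now, plus each neighboring CIDR separately, and immunize in one round. While you wait, put each protein on uninfected red cells at 100 µg/ml for an hour on ice. Read binding by flow cytometry, including established rosetting and non-rosetting NTS-DBLα controls.

When the IgGs arrive, stain both cultures. Then compare the two anti-NTS-DBLα preparations with irrelevant IgG for rosette disruption, using 0.1–100 µg/ml for an hour at 37°C. You want the variant that passes staining, binding and disruption. If your favorite fails both functional tests, it is probably a passenger. If it binds but its antibody does not block, keep it under consideration.

Dual display has seldom been reported and may reflect culture adaptation. Should both antibodies stain most cells, cross-adsorb them and try two-color staining before claiming it.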